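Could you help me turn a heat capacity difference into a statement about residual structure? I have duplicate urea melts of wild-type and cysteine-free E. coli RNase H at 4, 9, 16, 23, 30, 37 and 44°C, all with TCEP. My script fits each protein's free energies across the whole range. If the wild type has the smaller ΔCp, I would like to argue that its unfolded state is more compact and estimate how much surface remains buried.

Your script could produce that difference even if the true heat capacities were identical. Wild-type apparent ΔG reaches a plateau below 15°C, even with TCEP, whereas the cysteine-free protein keeps following its curve. Your two lowest temperatures would therefore depress ΔCp for the wild type alone, mimicking a compact unfolded state.

First, refit both proteins over 16 to 44°C with ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], in kelvin, letting ΔHs, Ts and ΔCp vary.

Next, predict ΔG at 4 and 9°C for each. Set aside and report values that miss systematically, allowing for both replicate and prediction error, and keep those that agree. Check that wild-type ΔCp stops rising as you move the lower limit upward.

Finally, bootstrap replicates within each temperature to get an interval on the difference. Consider buried surface only if the difference survives, including over the shared warm range. If it vanishes, these data do not support your argument. The plateau cannot rescue it, because its structural cause has not been established.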